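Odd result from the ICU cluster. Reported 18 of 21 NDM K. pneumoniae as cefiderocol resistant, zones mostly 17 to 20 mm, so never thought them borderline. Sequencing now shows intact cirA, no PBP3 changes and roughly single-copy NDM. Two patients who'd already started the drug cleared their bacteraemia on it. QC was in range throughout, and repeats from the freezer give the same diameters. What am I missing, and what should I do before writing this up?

My best bet is that the discs are overcalling resistance. NDM alone often raises cefiderocol MICs to around 2 to 4 mg/L, where discs discriminate poorly. Zones of 17 to 20 mm look clearly resistant by current EUCAST criteria, yet NDM producers can have susceptible MICs even below the area of technical uncertainty (ATU). Your repeats only show reproducibility, and the very susceptible QC strain can miss disc or agar effects on NDM producers. If this is one clone, you may be seeing one error 18 times.

Send all 21 for reference broth microdilution in iron-depleted, cation-adjusted Mueller-Hinton broth, rather than confirming with a commercial panel or strip. Meanwhile, retest a few with another manufacturer's discs and agar, alongside an NDM isolate of known MIC.

MICs of 2 mg/L or less would confirm overcalling, while 4 would mean borderline EUCAST resistance. If they are higher, look at other iron uptake genes (fiu, tonB, envZ), porin loss and additional beta-lactamases such as SHV ESBLs or PER. The two clearances are supportive, but source control or other drugs could explain them.

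Tell the ICU and infection teams now that the results are unconfirmed, since patients may be missing a useful drug, and amend reports as needed. For new NDM isolates, report resistant or ATU zones as pending until microdilution decides the category. Hold the resistance claim and any antibiogram figure until you have MICs, then publish them alongside the zones, manufacturers and breakpoint version.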